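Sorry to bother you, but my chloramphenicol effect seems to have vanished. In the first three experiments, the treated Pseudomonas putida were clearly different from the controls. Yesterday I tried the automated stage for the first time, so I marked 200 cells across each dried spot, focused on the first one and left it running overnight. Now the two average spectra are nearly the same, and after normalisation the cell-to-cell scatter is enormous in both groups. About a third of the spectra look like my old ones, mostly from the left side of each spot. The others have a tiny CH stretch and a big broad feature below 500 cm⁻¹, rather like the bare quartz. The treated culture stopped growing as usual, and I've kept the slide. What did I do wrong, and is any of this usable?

Your run almost certainly lost focus, and the chloramphenicol effect is probably still there. Good spectra on the left of each spot point to a slightly tilted slide: a micrometre or two is enough to miss a cell and record mostly quartz. Normalising those weak spectra magnifies noise, hence the scatter.

To check, revisit a few bad positions and refocus. If the bands return, it was focus. Failures that follow position indicate tilt, while failures that increase with time indicate overnight drift. If the laser lands beside the cells, recalibrate the stage alignment.

The good third is usable as a preliminary result. Filter the unnormalised spectra with one CH stretch signal-to-noise threshold for both groups, then compare averages again. Discard the rest.

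Dried cells usually keep well somewhere dry and dark, so remeasure both groups on your slide soon:

- Seat the slide flat, secure it and let the instrument warm up for about an hour.
- Use autofocus at each cell, or store individual focus heights. Failing that, refocus manually for small patches of 10 to 20 cells.
- Alternate between treated and control spots so that drift affects both equally.
- Try ten cells spanning each spot, including the far edges, before leaving it overnight.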